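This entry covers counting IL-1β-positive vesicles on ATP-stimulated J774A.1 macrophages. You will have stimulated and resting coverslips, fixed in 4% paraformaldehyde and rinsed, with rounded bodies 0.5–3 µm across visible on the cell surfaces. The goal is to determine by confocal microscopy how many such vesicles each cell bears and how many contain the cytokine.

The antigen lies inside vesicles that even 0.01% SDS plus 0.004% Triton X-100 can detach, ruling out routine 0.1% Triton.

1. Count vesicles by transmitted light to establish a baseline.
2. Permeabilize in PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature, which leaves many attached.
3. Wash once, gently, and stain without detergent to limit stripping.
4. Recount by transmitted light and divide by baseline, because this recipe has had little validation.
5. Report stained counts as lower bounds, since roughly half may still be lost.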